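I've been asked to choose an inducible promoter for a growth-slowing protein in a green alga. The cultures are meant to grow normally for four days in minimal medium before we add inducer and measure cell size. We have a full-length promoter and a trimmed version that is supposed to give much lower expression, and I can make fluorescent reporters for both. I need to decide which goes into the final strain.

The obvious first choice is the trimmed promoter, since weaker sounds quieter. Yet in budding yeast, weakened GALL leaks more in raffinose than full-length GAL1. My alga may differ, so I should check. I'll compare verified single copies driving a stable fluorescent protein, because a degron could hide the leak. I'll read them at steady state in our minimal medium, subtract reporter-free cells, and divide by the corrected, fully induced full-length signal. Provided it induces enough, I'll take whichever is dimmer before induction.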